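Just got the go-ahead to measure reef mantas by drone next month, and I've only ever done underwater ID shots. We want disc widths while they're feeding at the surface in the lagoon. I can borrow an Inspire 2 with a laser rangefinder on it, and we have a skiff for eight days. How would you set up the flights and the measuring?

With a 25 mm lens, I'd start at about 45 m with the camera straight down, record 4K video, and measure only frames where the wings are flat and at the surface. Wing posture will probably be your largest error. Flying lower gives more detail, but tilt and bad readings over water can put the height out by several times the laser's specification, and the same error is a larger percentage of a low height.

1. Check which camera comes with it. An X5S with a 25 mm lens covers roughly 31 m across at that height. A 15 mm makes groups easier to follow but favours lower flights and needs more care with distortion.
2. Before leaving, confirm that the laser logs reliably over water, synchronise its clock with the video, and correct for tilt unless it is gimballed. Sort out permits and practise boat recoveries with gloves, helmet and eye protection. Launch from shore if it's close enough.
3. Film a floating 3 m pole daily at your working heights, in the same recording mode.
4. Fly in calm conditions with the sun roughly 25 to 50 degrees high to limit glare, timing trips to the feeding tide. Use 1/1000 s or faster and try a polariser.
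5. Plan 15 minute flights, land with 30% battery, and keep updating the home point. Bring at least four battery pairs. Follow each animal through several wingbeats, climbing if it reacts.
6. Smooth spikes out of the laser log. Choose three to five centred frames from separate wingbeats and measure tip to tip in MorphoMetriX. Curled or submerged tips read short: half a metre of depth at 45 m costs about 1%. Measure disc length too, since it changes less with posture and can predict width when the tips never flatten.
7. Have a snorkeller take belly IDs after the measuring pass while the drone keeps that animal in view. Record dorsal markings to avoid counting it twice.

Use day one as a trial and process it that evening. The best height for mantas is uncertain, so make several separate hovers over the pole at 25, 35 and 45 m, and pick the height with least scatter at which wing tips are still clear. Then remeasure known animals on different days to estimate your real precision. If the laser fails, get the floating pole into the same frame as the manta.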